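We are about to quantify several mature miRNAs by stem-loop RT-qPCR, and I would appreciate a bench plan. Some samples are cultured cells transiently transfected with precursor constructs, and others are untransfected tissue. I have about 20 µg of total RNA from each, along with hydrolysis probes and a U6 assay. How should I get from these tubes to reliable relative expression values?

Treat the total RNA with DNase, and check each assay against a mock-treated aliquot. DNA survives TRIzol and column purification, and DNA encoding the precursor can be read as miRNA even with your probes. Most of that signal depends on reverse transcription, probably because the enzyme copies DNA too, so a clean no-RT control cannot clear a sample.

1. Mix 5 µg RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer, 40 units of RNase inhibitor, and water to 20 µL. Make a second tube without DNase.
2. Hold both at 37°C for one hour.
3. Add EDTA to 5 mM to protect the RNA, heat at 75°C for 10 minutes, and put on ice.
4. Remeasure the concentration, dilute to 2 ng/µL, and use 5 µL per 15 µL reverse transcription.
5. Run the qPCR and calculate ΔCt = Ct(target) − Ct(reference). Fold inflation is roughly 2^(ΔCt treated − ΔCt mock). If it is one within replicate error, digestion is optional for that assay and sample type.
6. Take RNA-free plasmid or genomic DNA through everything, with and without DNase, to confirm susceptibility and successful digestion.
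7. Calculate relative expression from the treated samples.

Your transfected cells are the main concern. In tissue, expect little effect on abundant miRNAs and a possible effect on scarce ones. The evidence covers only a few assays, which is why step 5 matters.

Titrate input around 10–20 ng and stay where ΔCt is constant, because more RNA can lower apparent expression against U6. Target and reference may share a reverse transcription if results match separate reactions, but combine the primers fresh, as stored mixtures may give false positives. Finally, target each miRNA's dominant 3′ variant, which may differ from the database entry. Variants differing by one or two nucleotides are cross-detected, so do not call the results variant-specific.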